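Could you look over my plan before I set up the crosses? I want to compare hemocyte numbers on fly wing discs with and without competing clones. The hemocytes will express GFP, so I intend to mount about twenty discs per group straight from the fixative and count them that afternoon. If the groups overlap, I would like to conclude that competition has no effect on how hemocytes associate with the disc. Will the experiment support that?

Add a wash series before drawing that conclusion. Unwashed counts scatter widely and leave retention unmeasured. Three or four gentle washes strip most hemocytes from wildtype discs but leave more on competing ones, while further washing depletes both. Labs get differing results, so test this yourself. Fix the groups together, count after zero, four and ten gentle 10-minute washes, and look for a rising competing-to-control ratio. Confirm any rise on fresh discs. Then keep fixation and washing constant, show unwashed counts alongside, and frame your claim around retention instead of recruitment in life.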